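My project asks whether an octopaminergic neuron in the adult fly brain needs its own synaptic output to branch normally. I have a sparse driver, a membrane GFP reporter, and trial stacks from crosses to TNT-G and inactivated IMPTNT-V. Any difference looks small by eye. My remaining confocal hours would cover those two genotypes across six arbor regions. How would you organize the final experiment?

I would image three genotypes across four regions. Spend the freed hours on flies with only the driver and reporter, in the same genetic background. IMPTNT-V is not guaranteed to be inert: it can shift branching a little, perhaps because some activity survives, and that could swallow an effect as small as yours. Support for this is narrow and the cause is unproven, which is why you should measure it.

Keep both dendritic and presynaptic regions, and tally them separately so that gains and losses cannot cancel. In each, estimate active minus reporter-only, inactivated minus reporter-only, and active minus inactivated, all with confidence intervals.

Read the second difference first. A tight interval around zero supports a neutral control, whereas a wide one settles nothing. An intermediate IMPTNT-V mean suggests that your original pairing would undersell the change. Equal shifts in both toxin lines could reflect either residual activity or nonspecific expression effects.

Finally, confirm that GFP brightness does not explain the counts, and repeat with Kir2.1 before crediting any change to lost neural activity.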